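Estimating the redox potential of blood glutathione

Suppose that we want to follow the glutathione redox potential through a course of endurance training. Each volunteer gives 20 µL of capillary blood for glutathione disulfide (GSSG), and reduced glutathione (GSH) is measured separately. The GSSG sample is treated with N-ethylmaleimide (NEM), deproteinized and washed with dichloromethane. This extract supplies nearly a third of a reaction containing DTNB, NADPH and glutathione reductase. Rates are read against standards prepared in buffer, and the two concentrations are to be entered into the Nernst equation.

The potential will be biased unless the wash is dealt with first. NEM must be removed because it inhibits the reductase, but dichloromethane treatment itself costs about half the rate, probably through solvent dissolved in the extract. Against buffer standards, GSSG reads about twofold low and the potential comes out roughly 9 mV too negative. Chloroform and ethyl acetate are worse. Processing the standards identically corrects the bias but cannot restore the signal. Use 1-octanol, which barely dissolves in water and preserves about 95% of the rate.

1. Immediately dilute the blood tenfold in hypotonic buffer containing 2–2.5 mM NEM. After two minutes, add trichloroacetic acid to 1.5–2% and centrifuge.
2. Shake 150 µL of supernatant with 750 µL of octanol for two minutes. Spin for 30 seconds at 10,000 × g and discard the upper layer.
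3. Extract three times in all. Each round leaves about a fifth of the NEM, and no evaporation is needed.
4. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Confirm the pH on a mock extract.
5. Add DTNB and NADPH to 0.15 mM each, then reductase to 0.2 U/mL. Record absorbance at 412 nm for two minutes, keeping all reactions at one temperature.
6. Subtract the blank slope, divide by the calibration slope of identically processed standards, and correct for dilution.
7. Calculate E = E°′ + (RT/2F) ln([GSSG]/[GSH]²). Use molar concentrations referred to the same volume, normally cell water, and adjust E°′, about −240 mV at pH 7.0, for cell pH.

Before trusting the potentials, compare a processed standard with GSSG in plain buffer. If it is much slower, test acid alone, then acid plus solvent, then both with NEM. The lowest standard should run at least three times as fast as the blank.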